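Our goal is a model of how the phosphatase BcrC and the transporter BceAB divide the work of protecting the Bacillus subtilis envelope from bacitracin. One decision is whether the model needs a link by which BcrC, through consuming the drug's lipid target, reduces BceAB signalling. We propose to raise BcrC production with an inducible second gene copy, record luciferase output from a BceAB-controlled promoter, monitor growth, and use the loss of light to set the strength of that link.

Loss of light will not be used to set the link. BcrC overproduction removes over half of the response to high bacitracin, yet it leaves the half-maximal dose (EC50) alone and also depresses responses to lipid II-binding drugs. Growth monitoring would miss this, as the cells remain healthy. Fitting that loss would write a probably general effect into the model as a specific interaction.

The primary comparison will be a bcrC deletion against its parent. Exponential cultures will receive bacitracin or mersacidin in triplicate dose series starting from zero. We will normalise luminescence to optical density, scale each strain from 0 to 100%, fit variable-slope curves on log dose, and test EC50 differences by an extra sum-of-squares F test. Raw amplitudes will be reported separately.

Deletion makes the reporter about two orders of magnitude more sensitive to bacitracin, but agreement among labs is incomplete, so we will measure the shift ourselves. We will not translate it into a lipid pool size. The link enters the model if the shift is confined to bacitracin and survives placing bceAB under a promoter it does not control.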